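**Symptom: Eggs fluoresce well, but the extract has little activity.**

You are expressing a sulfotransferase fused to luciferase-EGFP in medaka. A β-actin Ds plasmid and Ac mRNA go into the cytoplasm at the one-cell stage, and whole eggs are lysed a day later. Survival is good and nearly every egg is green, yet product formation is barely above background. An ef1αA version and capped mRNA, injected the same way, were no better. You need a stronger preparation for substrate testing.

**Likely cause:** The usual injection site is limiting yield. Cytoplasmic delivery gets material into the embryo, but your extract also includes protein produced outside it.

**Main fix:** Return to the ef1αA plasmid and put it in the yolk. This should raise lysate activity between three- and fourfold. Both changes are needed. Switching promoters does nothing in the cytoplasm, and moving the β-actin plasmid or mRNA to the yolk brings little or no benefit.

**Procedure:**

1. Combine the ef1αA Ds construct (10 ng/µL) with Ac transposase mRNA (100 ng/µL).
2. Set out one-cell eggs in wells, allowing five for every four you normally use. Survival will drop to about two thirds, but output per egg injected should still roughly triple.
3. Without orienting the cell, place the tip within the yolk and expel 2–4 nL.
4. Hold the eggs at 28°C for one day. Fluorescence concentrated in the yolk means the injection worked, and it should appear in almost all living eggs.
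5. Grind fluorescent eggs, yolk included, beginning with 40 per 50 µL of buffer.
6. Centrifuge, then test the supernatant alongside one from uninjected eggs.

**Changes to avoid:** Raising the plasmid to 20 ng/µL adds deaths without adding expression, while lowering it to 1 ng/µL weakens expression. A later harvest gives less activity. Whether Ac mRNA can be omitted is unknown.

**Verify the fix:** The expected gain comes from limited work with one reporter and one strain, so check each construct at each site using sulfotransferase activity per unit of total protein. Green eggs are common even when yield is poor. If egg supply is the constraint, multiply activity per positive egg by the surviving fraction and the positive fraction. Retest for any other promoter or species, and continue injecting the cytoplasm when you need germline transmission or expression in the embryo itself.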